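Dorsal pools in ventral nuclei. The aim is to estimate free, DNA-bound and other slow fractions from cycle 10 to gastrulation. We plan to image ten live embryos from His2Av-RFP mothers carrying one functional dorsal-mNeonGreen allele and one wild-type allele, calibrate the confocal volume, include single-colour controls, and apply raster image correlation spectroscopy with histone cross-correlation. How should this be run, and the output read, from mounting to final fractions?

The straightforward reading is that Dorsal-mNeonGreen reports how nuclear Dorsal is partitioned. Mount dechorionated embryos with the ventral surface against the coverslip, keep them hydrated at constant temperature, and stage them by nuclear density. Collect two-channel raster series during each interphase at low laser power, using pixels several times smaller than the calibrated beam waist. Mask the nuclei with His2Av-RFP, correct for drift, and use the single-colour controls to remove bleed-through.

Fit the green autocorrelation with a freely diffusing component and a slow or immobile component. Then estimate the DNA-bound fraction from the cross-correlation amplitude, normalised to the histone autocorrelation. The other slow fraction is the total slow fraction minus this chromatin-associated share. Summarise each stage with embryos as the replicates.

Could the invisible, untagged Dorsal distort these fractions by competing for sites? It would have to bind appreciably better than the fusion, or push total Dorsal above normal. Here the fusion is functional, and the mothers carry the usual two gene copies. Both forms encounter the same sites at the same occupancy, so a tagged molecule should have about the same chance of being bound as an untagged one. Labelling roughly half the molecules reduces the visible number in every pool proportionally, and that factor cancels in the ratios.

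The straightforward reading therefore holds. Report the free, DNA-bound and other slow fractions from cycle 10 to gastrulation without correcting for the untagged allele.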